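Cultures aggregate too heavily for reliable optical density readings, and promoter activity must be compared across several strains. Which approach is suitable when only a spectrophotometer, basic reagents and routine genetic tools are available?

Use a lacZ transcriptional fusion and normalize beta-galactosidase activity to total protein. Both are read on a spectrophotometer from the same lysate, so optical density is unnecessary. Put the fusion at the same chromosomal site in each strain, or on a low-copy plasmid, and include promoterless controls.

Grow at least three small cultures per strain and harvest each whole, including wall growth, since subsampling clumps causes much of the error. Wash away the medium, sonicate or bead-beat in cold Z buffer without reducing agent, and spin. Measure protein by Bradford against BSA. Add mercaptoethanol to 50 mM in another aliquot, start with ONPG at about 0.7 mg/mL, stop with sodium carbonate when pale yellow, and read at 420 nm. Report activity per minute per milligram of protein, ideally at two or three harvest times.

Without mechanical lysis, try lysozyme with freeze-thaw cycles, avoiding SDS because it interferes with Bradford. Deleting the aggregation factor can make optical density usable, but may alter the regulation you're measuring, particularly at that locus's own promoter, even if every strain shares the deletion. If you try it, run the key comparison in both backgrounds and base conclusions about normal cells on the intact one.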